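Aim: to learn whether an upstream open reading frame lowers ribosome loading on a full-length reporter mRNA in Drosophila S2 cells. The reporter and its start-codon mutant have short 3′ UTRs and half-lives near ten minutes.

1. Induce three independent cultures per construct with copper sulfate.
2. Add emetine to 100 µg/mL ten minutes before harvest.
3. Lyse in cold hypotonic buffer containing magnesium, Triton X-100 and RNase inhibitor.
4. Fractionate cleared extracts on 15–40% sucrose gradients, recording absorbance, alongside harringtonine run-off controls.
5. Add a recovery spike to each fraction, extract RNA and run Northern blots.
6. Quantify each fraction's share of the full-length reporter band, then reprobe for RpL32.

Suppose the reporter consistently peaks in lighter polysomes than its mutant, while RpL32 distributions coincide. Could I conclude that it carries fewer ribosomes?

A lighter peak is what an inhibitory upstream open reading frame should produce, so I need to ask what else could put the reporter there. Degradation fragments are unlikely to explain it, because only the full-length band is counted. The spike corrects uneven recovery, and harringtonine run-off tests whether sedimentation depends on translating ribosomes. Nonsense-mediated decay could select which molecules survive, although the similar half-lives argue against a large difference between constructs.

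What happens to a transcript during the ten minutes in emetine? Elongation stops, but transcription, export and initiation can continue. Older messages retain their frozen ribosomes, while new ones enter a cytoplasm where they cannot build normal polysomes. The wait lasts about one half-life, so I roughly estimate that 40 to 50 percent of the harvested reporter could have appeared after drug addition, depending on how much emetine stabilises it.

For that to create a false difference, the new messages would have to weigh much more heavily in one profile. If the reporter lasted ten minutes and the mutant several hours, only the reporter would gain a large, lightly loaded pool, and I would distrust the comparison. Both have half-lives near ten minutes, however, so each should gain a similar share, stalled at or near a start codon and sedimenting around the monosome region. The older messages keep their ribosomes and largely determine where each construct peaks among the polysomes.

Continuing transcription would also matter if the question were different. It could inflate an estimate of the absolute fraction of poorly translated message, and fresh full-length RNA could swamp scarce fragments in a search for decay intermediates. This experiment compares only the full-length bands of two matched constructs, so neither difficulty undermines it. Coinciding RpL32 distributions also make a general loss of translation or a mismatch between gradients unlikely.

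I would proceed with the protocol unchanged. Given a reproducibly lighter peak across the independent cultures and the expected harringtonine run-off, it is reasonable to conclude that the reporter carries fewer ribosomes than its start-codon mutant.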